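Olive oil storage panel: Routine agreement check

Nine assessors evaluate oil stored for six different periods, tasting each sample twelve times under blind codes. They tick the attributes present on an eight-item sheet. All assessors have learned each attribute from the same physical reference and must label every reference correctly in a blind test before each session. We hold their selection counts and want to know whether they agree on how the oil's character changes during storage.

These assessors demonstrably attach the same words to the same references. When people have personal vocabularies, they can record one change under different words, and agreement is better judged by correlating each person's distances between samples. The reference test removes that concern here, so compare the attributes directly.

1. Divide each count by the number of tastings, giving every assessor a six-by-eight table of proportions on a common scale.
2. Subtract each attribute's mean within each assessor's table. This keeps an attribute that is always popular from passing as agreement about storage effects.
3. List the 48 values in the same order for everyone, calculate Pearson's r for each pair of assessors, and report the mean. Matching entries is valid because each column has a shared meaning.
4. Plot each attribute against storage time for each assessor, so readers can see which notes fade or appear.
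5. If someone departs from the panel, inspect their replicate tastings. Inconsistent responses or different sensitivity are more plausible explanations than word choice.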